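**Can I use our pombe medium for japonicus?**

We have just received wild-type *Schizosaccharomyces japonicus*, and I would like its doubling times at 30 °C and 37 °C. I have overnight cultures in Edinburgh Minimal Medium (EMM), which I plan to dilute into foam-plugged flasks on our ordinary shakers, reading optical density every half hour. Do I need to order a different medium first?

**Best answer:** Keep your EMM and run the curves. Fit ln(optical density) against time during exponential growth, then divide ln(2) by the slope.

The medium comes into question under strict anoxia. There, this yeast grows without sterol supplements and can roughly match its aerobic pace in EMM at 37 °C, but labs report inexplicably mixed results. Anaerobic users should test EMM locally after an anaerobic EMM preculture, with rich YES medium or buffered, supplemented yeast nitrogen base as fallbacks. Your foam plugs admit air, so you can proceed as planned.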